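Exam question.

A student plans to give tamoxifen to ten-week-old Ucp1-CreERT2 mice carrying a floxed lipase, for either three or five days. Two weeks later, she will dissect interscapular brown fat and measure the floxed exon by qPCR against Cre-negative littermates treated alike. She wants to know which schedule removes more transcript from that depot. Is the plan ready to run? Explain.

Model answer. A single promoter selects the cells to be modified, and only one tissue is examined. Promoters can be active in unexamined populations, whose contributions then get credited to the intended one. Indeed, Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells while other sampled brain regions appear untouched.

That may well happen in these mice. However, it misleads only when the conclusion concerns exclusivity, or an outcome to which the extra cells could contribute. Here the question is how much transcript remains in dissected fat, and that sample contains no choroid plexus.

The plan is ready. She should normalise to stable reference genes, express each schedule relative to its own controls, and see which leaves less transcript.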